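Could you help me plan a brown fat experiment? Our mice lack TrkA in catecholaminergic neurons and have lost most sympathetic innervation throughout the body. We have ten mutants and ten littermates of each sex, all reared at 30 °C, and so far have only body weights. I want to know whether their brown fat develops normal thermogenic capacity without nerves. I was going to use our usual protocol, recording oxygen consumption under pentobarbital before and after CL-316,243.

Run these mice awake. CL bypasses the nerves to fat, but the heart and lungs still have to deliver the extra oxygen. Pentobarbital depresses both, and your mutants probably cannot compensate. You could see a large deficit with perfectly normal brown fat, and neither equal dosing nor saline controls would correct it. The evidence is limited and the circulatory explanation untested, so check the tissue too.

1. Weigh each mouse, place it alone in a metabolic cage at 33 °C, and record about 90 minutes of acclimation.
2. Inject saline to measure its handling response. Let energy expenditure (EE) settle for an interval chosen from pilot traces and used for every group.
3. Give CL at 1 mg/kg subcutaneously and record for about three hours.
4. Average EE over a common window, initially 40–180 minutes after CL, making sure it excludes both injection spikes. Subtract the settled baseline.
5. Fit `induced EE ~ genotype * sex + body mass`. Compare genotypes within each sex, and check whether activity explains any gap.
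6. Digest fresh brown fat with collagenase. Measure steady oxygen consumption at baseline and after successive additions of 1.25 µM CL, 1 µM oligomycin, and 10 µM FCCP. Run genotypes side by side, then repeat with chambers swapped.
7. Report basal and basal-normalized rates. Because normalized rates describe only responsiveness, also measure depot mass, UCP1, and respiratory chain proteins.

Keep the colony at 30 °C. At 22 °C, controls would recruit brown fat through their nerves, creating a real tissue difference that would confuse your developmental question.

If an awake deficit remains but the tissue results are normal, look for its cause outside brown fat.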